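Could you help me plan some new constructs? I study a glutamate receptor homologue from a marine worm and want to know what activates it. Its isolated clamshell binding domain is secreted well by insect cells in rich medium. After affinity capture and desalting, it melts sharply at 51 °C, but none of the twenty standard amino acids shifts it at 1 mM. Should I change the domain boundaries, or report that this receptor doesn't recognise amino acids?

Reporting that now could exclude the real agonist. Your medium is full of amino acids, and this domain resembles bacterial solute binding proteins, which can stay loaded during purification. They can appear unresponsive even to millimolar ligand, then gain roughly 10 °C with it once stripped. That evidence covers few proteins, so test it on yours before recloning.

1. Reserve some untreated domain and dialyse the rest through four buffer changes with strong agitation. Desalting removes free amino acids but can leave tightly bound ones.
2. Compare the two samples without additions. A lower melting temperature after dialysis suggests that a stabilising ligand has left.
3. Retest the same twenty amino acids at 1–2 mM with 20–40 µM domain. This is the deciding experiment.
4. If nothing responds, try unfolding an aliquot in 6 M guanidine hydrochloride, refolding through two dialyses and filtering. Rescreen only if it melts cooperatively, since a secreted domain may refold poorly.
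5. Confirm shifts of about 2 °C or more by isothermal titration calorimetry. Showing activation will also require a functional assay.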